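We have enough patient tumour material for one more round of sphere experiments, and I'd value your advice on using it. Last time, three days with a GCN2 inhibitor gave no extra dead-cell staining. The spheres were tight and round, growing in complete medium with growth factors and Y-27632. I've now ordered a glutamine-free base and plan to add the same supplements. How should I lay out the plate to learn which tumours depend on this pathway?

Give every tumour four arms in ordinary rich medium: inhibitor and vehicle with Y-27632, and the same pair without it. That additive guards against cell death and can hide essentially all the core killing you are looking for. Your glutamine-free plan would carry it along. Tight spheres also need no imposed starvation, since their interiors can be short of nutrients while looking healthy.

Allow roughly three days for compaction, then rinse away any Y-27632 used at seeding and restore it to the appropriate wells. Nobody has defined the necessary washout interval, so note yours. The two vehicle groups should be similarly viable, large and compact. Reserve wells for a TP53 wild-type spheroid known to respond, and get each tumour's TP53 status, because cells lacking its function appear to escape.

After 72 hours, apply live/dead stain. For centre and edge separately, subtract object area multiplied by mean background from the dead channel's integrated density. Judge each inhibitor group against vehicle in the same medium. Extra death confined to the supplement-free pair indicates masking. Stain for cleaved PARP or cleaved caspase-3 to establish that it is apoptotic.

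For cultures that still survive, test whether your inhibitor stops ATF4 rising on starvation. Use the new base for killing assays only as an exploration, with its own vehicle control. Labs disagree over whether losing GCN2 activity harms or rescues glutamine-starved cells, so look for either, and require knockdown before crediting any death to GCN2.

Measure growth too. Well-fed cells may use GCN2 to proliferate without inducing ATF4, and inhibitors vary in their effect on this, so knockdown is again the check.

The masking evidence is narrow, and experience elsewhere is mixed, so your plate must test it. Meanwhile, record the earlier run as showing no killing with Y-27632 present, with sensitivity still unknown.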